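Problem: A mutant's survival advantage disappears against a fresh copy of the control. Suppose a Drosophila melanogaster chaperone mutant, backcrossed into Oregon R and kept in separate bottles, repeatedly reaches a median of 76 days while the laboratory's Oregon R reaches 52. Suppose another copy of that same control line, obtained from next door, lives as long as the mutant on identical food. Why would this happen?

The resident control is probably infected. An unnoticed infection can cost Oregon R roughly 20–40% of its lifespan, making a normal mutant appear long-lived. The result repeats because it travels with the stock, and backcrossing does not correct it.

In affected stocks, the cause is something that embryo bleaching eliminates. Nora virus is the best candidate, but gut bacteria or another pathogen have not been excluded. Nora-positive stocks recover after bleaching whichever is responsible.

To check, run Nora RT-qPCR on the mutant and both control copies. Pool flies aged over three weeks in assay vials, and include positive and host reference controls. If any stock is positive, immerse embryos from all three in 3% bleach for 3 minutes, wash twice for 1 minute in distilled water, and rear them on fresh food. If none is, bleaching is still the first remedy to attempt.

Keep the treated lines apart, retest their progeny and aged adults, and measure survival alongside untreated lines. If the advantage vanishes, withdraw the claim that the gene directly affects aging. If it persists, test another allele.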